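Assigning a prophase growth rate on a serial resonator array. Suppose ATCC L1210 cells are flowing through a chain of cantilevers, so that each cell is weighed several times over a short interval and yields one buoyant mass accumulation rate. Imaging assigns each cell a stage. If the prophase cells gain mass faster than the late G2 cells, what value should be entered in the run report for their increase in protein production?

Run the cells again with swelling inhibited, and measure translation with and without the inhibitor, before entering any value. An array weighs the same quantity as a single cantilever, and in this stock mitotic swelling contributes to the early rise in accumulation. Protein synthesis also goes up in prophase, which makes the mass reading look more trustworthy than it is.

Add 10 µM EIPA 1–4 hours before mitosis and include it in all fluid running through the array. Verify by volume or density that swelling is suppressed, and check that G2 cells still grow normally. Assign stages with a marker that does not depend on swelling. Keep metaphase cells out of the prophase group, since their slowdown can mask the rise. Give parallel treated and untreated cultures 10-minute O-propargyl-puromycin pulses, and divide each prophase signal by its G2 signal.

Expect EIPA to remove the extra mass gain and leave translation alone. Enter the labelling ratio under protein production, and list the mass excess separately as EIPA-sensitive and probably swelling-related.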